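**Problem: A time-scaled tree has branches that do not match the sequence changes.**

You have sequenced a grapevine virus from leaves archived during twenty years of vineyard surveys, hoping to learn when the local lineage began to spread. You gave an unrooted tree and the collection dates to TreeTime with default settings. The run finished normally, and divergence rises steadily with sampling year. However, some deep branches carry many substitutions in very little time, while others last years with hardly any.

**Likely cause.** Suspect the root before changing the clock model. TreeTime places it by root-to-tip regression, as does rtt ahead of node.dating. Because this neglects shared descent, it can select the wrong branch and force unsuitable durations on the tree. A convincing trend or high R² does not exclude this. Diagnostic failures can affect on the order of 20 to 40 percent of strict-clock datasets, and supplying the right rate does little to help.

**Remedy.**

1. Express branch lengths as numbers of substitutions.
2. Refit with a program that searches for the root while dating, such as `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` in BactDating. You can also use treedater or LSD with root search on. This is the essential repair.
3. Compare the new root with the old one.

**Verification.**

1. Simulate substitutions on the new tree using the posterior predictive check in DiagnoDating. Set the observed branch-length mean, variance, maximum and internal proportion against the simulated ones, and apply false discovery rate correction.
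2. Collect posterior trees to avoid underdispersed residuals. To approximate them from a point estimate, multiply durations by the rate and make a short BactDating run with a continuous strict clock and fixed clock and coalescent rates.
3. Let F be the Poisson cumulative distribution with mean rate × duration. For each branch's count l, draw u uniformly between F(l−1) and F(l). Test qnorm(u) against N(0,1) by Anderson-Darling, and treat a median p across trees below 0.05 as failure.

**If the problem persists.** Inspect the extreme branches for recombination or rate variation, and consider structure among vineyards or weak temporal signal.

**Limits.** The frequency above is known only for simple simulated populations, may vary with software version, and does not describe date error. Passing is no proof of accuracy. If your pipeline requires TreeTime, fix the root from the joint fit or a reliable outgroup. That workaround is untested, so repeat the verification afterwards.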